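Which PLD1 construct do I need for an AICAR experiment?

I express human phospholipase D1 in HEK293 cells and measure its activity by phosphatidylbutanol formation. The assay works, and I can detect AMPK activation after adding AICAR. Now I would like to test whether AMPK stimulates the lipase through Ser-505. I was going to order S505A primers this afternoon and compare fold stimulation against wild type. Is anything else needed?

Best answer: Order primers for S505Q. Alanine is the customary choice because it is close to serine in size, but S505A reportedly has no basal lipase activity. It would fail to respond to AICAR whether or not the phosphate mattered. Glutamine cannot be phosphorylated by AMPK either, and at this position it keeps the enzyme running.

Fold stimulation alone could hide the difference, because your cells have their own PLD and will make some product even with a dead construct. Start with untreated cells and match expression by blot. Subtract the empty-vector signal from both mutant and wild type, then divide the corrected mutant value by the corrected wild-type value. Accept a result around one, allowing for replicate scatter, and reject one around zero.

Then add AICAR and report absolute activities with the fold changes. A normal baseline with a lost rise supports your idea, provided AMPK still turns on and the mutant's phosphorylation drops.

The evidence against alanine is thin, and you can test it by running S505A alongside. Nor is glutamine always better. For an uncharacterized serine, make both and keep whichever preserves basal activity.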